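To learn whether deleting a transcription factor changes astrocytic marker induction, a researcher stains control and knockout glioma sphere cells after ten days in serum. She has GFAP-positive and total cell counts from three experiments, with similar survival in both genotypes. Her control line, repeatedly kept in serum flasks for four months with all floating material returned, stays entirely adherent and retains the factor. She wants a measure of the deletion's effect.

An early count misses part of the answer when rare cells later rebuild spheres while attached controls silence the factor. These controls do neither, even over months, so the attached layer represents the culture and ordinary scoring applies.

The expected number of stained cells equals the number examined multiplied by the probability of expressing GFAP. Dividing positive cells by total cells therefore estimates that probability. Subtract the control fraction from the knockout fraction within each experiment, and report the mean of the three differences with its confidence interval as the effect on day 10.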